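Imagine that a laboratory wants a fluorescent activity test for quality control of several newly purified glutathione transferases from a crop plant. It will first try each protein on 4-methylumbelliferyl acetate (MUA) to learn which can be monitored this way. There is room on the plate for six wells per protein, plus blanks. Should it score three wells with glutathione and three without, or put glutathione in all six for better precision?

Dividing the wells is the better choice, because extra replicates cannot reveal an activity that is absent under the one condition tested. Fungal-specific class A enzymes of Phanerochaete chrysosporium and Coprinus cinereus illustrate the danger. They cleave MUA slowly without glutathione, and at 5 mM glutathione some are accelerated while others can no longer be detected. Plant enzymes cannot be assumed to behave alike, but the divided plate checks the possibility cheaply.

Start with 2 µM protein and 200 µM MUA in 30 mM Tris-HCl, pH 8.0, adding 5 mM glutathione to half the wells. Provide enzyme-free blanks for both halves, as glutathione cleaves MUA on its own. Measure emission at 460 nm, with excitation at 355 nm, every minute for an hour. Subtract the appropriate blank from each initial rate, and dilute proteins that consume the substrate quickly. Compare any glutathione-free activity with a mock purification to check for host esterase.

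Retain every protein that clearly exceeds its controls in either half, and base its routine test on the condition giving the clearer signal.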